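# Interpreting ganglion cell responses to optic nerve shock

In isolated salamander retina in darkness, shocking the optic nerve can evoke antidromic spikes at about 5 ms, excitation for tens of milliseconds, and suppression of spontaneous firing for hundreds. The gap-junction blocker meclofenamic acid removes suppression in most cells but leaves excitation. Counting all that excitation as feedback through gap junctions therefore risks overstating coupling, although coupling may contribute. Neither absent antidromic spikes nor an ineffective bath shock establishes a network origin.

Reading suppression as circuit feedback is right: it requires both coupling and inhibitory transmission. Excitation usually survives either kind of blocker. It may partly reflect a shock-induced change in intrinsic excitability, but this has not been shown; incompletely blocked coupling or chemical excitation could also explain it.

Test each phase separately. The following procedure is workable.

1. Keep about 5 mm of nerve and hold its tip with a suction electrode. In darkness, deliver 100–200 bipolar pulses of 10–50 V and 0.02–0.5 ms, spaced 1–1.5 seconds apart.

2. Analyze cells firing spontaneously above 1 Hz so that suppression is detectable. Expect a minority to qualify, with about a third of those showing excitation and a fifth showing suppression.

3. Bin spikes with edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each bin's firing rate with the 320 ms before the shock, using 10,000 bootstrap resamples and a Bonferroni-corrected level of 0.05. Count a rise in the first bin as antidromic, remembering that the artifact hides the first few milliseconds.

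4. Compare the same cells before and during 100 µM meclofenamic acid. If only suppression disappears, coupling alone is unlikely to explain excitation; confirm uncoupling and test glutamate blockers before calling it intrinsic. If both disappear while antidromic spikes and baseline firing persist, consider coupling for both. If suppression remains, verify the block independently before concluding anything.

5. Separately, score both phases before and during 100 µM picrotoxin plus 1 µM strychnine to identify what depends on inhibition.

Both phases also occur in mouse retina and during full-field flicker, but their drug sensitivity there is not established. Nor is it established whether these conclusions extend to single-cell or natural activation.

If you cannot use blockers, report each phase as an effect of nerve stimulation and leave its mechanism open.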